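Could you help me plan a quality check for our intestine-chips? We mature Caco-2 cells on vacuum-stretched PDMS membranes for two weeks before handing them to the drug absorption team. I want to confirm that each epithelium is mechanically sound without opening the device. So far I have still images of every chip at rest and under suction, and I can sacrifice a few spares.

The usual check compares stretch amplitudes, but PDMS dominates stiffness, so damaged tissue could pass. Use recoil, which mature epithelium can slow by about half through damping.

Release a steady 10% stretch abruptly and record five seconds at twenty frames per second. Fit strain after any initial jump to ε_rest + A·exp(−t/τ). Trypsinize your spares, verify cell removal, and repeat with the same tubing. Flag chips whose retardation time τ approaches this baseline.

Not every lab sees this separation, so confirm that yours exceeds chip-to-chip variation before setting a cutoff.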